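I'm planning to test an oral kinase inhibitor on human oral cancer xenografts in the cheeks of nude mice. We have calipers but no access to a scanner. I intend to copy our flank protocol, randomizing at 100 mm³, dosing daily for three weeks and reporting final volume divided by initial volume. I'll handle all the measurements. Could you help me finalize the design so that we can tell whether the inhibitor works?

Copying the flank protocol treats 100 mm³ as established tumor, but in a cheek the calipers may be spanning normal muscle. For irradiated P029 cheek tumors, with one measurer who sees the previous numbers, that reading often means next to no tumor on CT, and calipers register about three-fifths of CT change. Your unirradiated xenografts could differ, so check them.

Put vehicle-injected and enrollment-stage mice in random order. Ask someone unaware of implantation status and earlier readings to measure every cheek, recording zero if no tumor is palpable. Reshuffle, measure again and compare the groups. If they separate reproducibly, blinded readings may be adequate for enrollment.

If they overlap, first try randomizing on a fixed day after implantation, then compare later absolute volumes or time to a large size within your humane limits. That design's benefit hasn't been shown, large tumors can still read low, and changes in shape could pass for changes in volume.

Let the check decide your entry rule, and drop fold-change unless you can arrange imaging to verify the baselines.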